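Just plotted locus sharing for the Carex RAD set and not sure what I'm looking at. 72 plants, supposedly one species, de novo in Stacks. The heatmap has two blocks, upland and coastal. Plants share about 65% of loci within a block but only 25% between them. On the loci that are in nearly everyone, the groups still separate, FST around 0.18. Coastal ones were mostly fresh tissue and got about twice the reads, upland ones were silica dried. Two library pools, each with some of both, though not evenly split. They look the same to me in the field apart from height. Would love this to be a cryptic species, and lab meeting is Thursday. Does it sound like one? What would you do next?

It could be, but I wouldn't call it one yet. My best bet is real population structure, with the heatmap exaggerated by depth and DNA quality, both of which are confounded with habitat. An FST of 0.18 is quite possible within a Carex species, especially a selfing one. Low depth alone usually makes poor samples share little even with each other, so if upland plants really share 65%, something more systematic is happening. The candidates are degradation favouring short fragments, true restriction site divergence, and fungal or other contaminant loci. Pool differences in size selection could add to it.

Before Thursday, annotate the heatmap and a PCA with read count, preservation and pool. Any silica-dried coastal plants are your best test: if they share loci with the coastal block, that favours biology, and if they join the upland block, it points to preservation. Check that the split holds within each pool too.

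Then drop the worst samples, downsample the rest to equal reads and rerun, using a dozen per group if time is short. Try M of 3 with n at 3, 5 and 7, since a low n splits divergent alleles into separate catalogue loci. If the blocks fade, depth or assembly was responsible. BLAST a few hundred block-specific loci for contaminants. On loci present in 80% of each group, look at fixed differences, dxy and heterozygosity, removing clonemates first because they can inflate FST.

If the split survives, resequence about eight plants per habitat, all preserved alike and in one pool, with a few prepared both fresh and dried. A species case would need the groups to stay distinct where they grow close together, ideally backed by perigynium measurements, chromosome counts and a related species for scale.

For lab meeting, I'd show the heatmap before and after downsampling and call it two differentiated groups whose status you're testing.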